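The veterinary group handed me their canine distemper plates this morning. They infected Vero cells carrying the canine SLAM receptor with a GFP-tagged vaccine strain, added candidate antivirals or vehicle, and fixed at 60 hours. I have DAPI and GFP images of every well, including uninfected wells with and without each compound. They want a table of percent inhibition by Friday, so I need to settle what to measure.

Cells that fuse and die can lose their GFP before they leave the plate. Distemper virus fuses these cells, so some of the most advanced infection may appear only as dark clumps of nuclei. If I require green signal, I will call those nuclei uninfected. That would probably affect vehicle wells most and understate inhibition. Above all, I need a way to see syncytia without GFP.

The fading is known from mouse hepatitis virus in L929 cells, and I cannot assume the same timing or extent here.

1. I will request a pilot time course with GFP, brightfield and Annexin V, so future plates can be fixed at or just before peak fluorescence.
2. I will segment nuclei from DAPI, checking that the size filter keeps big clumps.
3. I will measure green area above a threshold taken from uninfected wells.
4. I will join neighbouring nuclei with CellProfiler's SplitOrMergeObjects and filter by cluster size. My settings must recover hand-marked syncytia, dark ones included, and find almost none in uninfected wells of similar density.
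5. I will tabulate nuclei, GFP area, syncytium count and cluster area per imaged area. Counts alone can fall when syncytia merge.
6. I will calculate the fraction of nuclei inside either mask, counting each once. If clumped nuclei are inseparable, I will use DAPI area throughout.
7. For each infection measure, I will compute inhibition as 100 × (vehicle − treated) / (vehicle − uninfected), using that plate's control means.

The combined score needs validating, so I will inspect overlays and record the share of dark syncytia in each condition. The compound-only wells will reveal any clumping caused by the drugs. I will trust a hit when GFP and syncytia both drop and cell number holds. Sparse, dim wells get flagged for toxicity or detachment, since no mask can recover missing cells.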